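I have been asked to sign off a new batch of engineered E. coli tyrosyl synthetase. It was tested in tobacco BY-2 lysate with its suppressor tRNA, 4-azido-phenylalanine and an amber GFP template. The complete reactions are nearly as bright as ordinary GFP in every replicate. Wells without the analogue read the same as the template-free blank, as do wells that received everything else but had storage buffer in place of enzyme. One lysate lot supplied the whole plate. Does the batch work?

The usual approach is to compare fluorescence with and without the analogue, and its flaw is that it cannot say which enzyme charged the tRNA. BY-2 lysate can give azido-phenylalanine-dependent reporter with no synthetase added, apparently because tobacco enzymes load the suppressor. Where that happens, even a dead batch passes.

Could that be happening on this plate? The storage-buffer wells contained lysate, analogue, tRNA and reporter template, which is everything the host route needs, and they stayed at blank. That route contributes nothing measurable here, so the ordinary comparison will do.

First, I will subtract the template-free blank from every reading.

Second, I will compare the complete reactions with those lacking the analogue, replicate by replicate. The latter are at background, so there is no detectable readthrough with natural amino acids.

Third, I will divide the corrected complete signal, C, by the corrected ordinary GFP signal, R, and report C/R as total suppression. The gain from adding enzyme is (C − H)/R, where H is the corrected signal without synthetase. With H at zero, that is the same number, and I have no further correction to make.

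Fourth, I will record the lysate lot and the concentrations of analogue, tRNA template and enzyme beside the result. My conclusion belongs to those conditions, and anyone changing the analogue, tRNA or lysate should include the buffer wells again.

If the next user needs confirmation that the protein carries the azide, click labeling or mass spectrometry can provide it. My question is only whether this preparation drives suppression, and the plate already answers that. I will sign the batch off as active without ordering more reactions.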